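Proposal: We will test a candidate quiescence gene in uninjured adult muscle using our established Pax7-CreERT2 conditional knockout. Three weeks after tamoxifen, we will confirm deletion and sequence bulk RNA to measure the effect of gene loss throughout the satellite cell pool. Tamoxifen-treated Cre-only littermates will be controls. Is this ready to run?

Review: Resting targets often lead people to overlook tools that favor active ones, although partial delivery can suffice when cells are scored individually. Repeated tail-vein injection of concentrated RCAS, for instance, can deliver a scorable knockdown to TVA-expressing satellite cells without injury. Labeled controls are over 95% Pax7+ and under 5% MyoD+ at three weeks, so added MyoD and fiber labeling can signal activation. Labs' results are mixed, so check labeling if you ever use it.

That shortcut requires a question that a subset can answer. Yours needs gene loss across the pool, which is what a conditional knockout is for. Go ahead as proposed.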